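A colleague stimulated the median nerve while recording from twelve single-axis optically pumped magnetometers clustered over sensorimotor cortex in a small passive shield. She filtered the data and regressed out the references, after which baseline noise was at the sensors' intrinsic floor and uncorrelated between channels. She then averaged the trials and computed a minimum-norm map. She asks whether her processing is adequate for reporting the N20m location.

Review: When strong shared interference survives regression in such arrays, first-order homogeneous field correction is worth testing. It projects out uniform fields and can improve signal-to-noise ratio even while halving the response. Here, though, the remaining noise is independent between channels and already at the instrument's floor. A residual uniform field would have produced correlated noise above that floor. The projection would therefore sacrifice brain signal with practically no interference to remove. Her processing is appropriate. She should make the usual checks against anatomy and array sensitivity, then report the location.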